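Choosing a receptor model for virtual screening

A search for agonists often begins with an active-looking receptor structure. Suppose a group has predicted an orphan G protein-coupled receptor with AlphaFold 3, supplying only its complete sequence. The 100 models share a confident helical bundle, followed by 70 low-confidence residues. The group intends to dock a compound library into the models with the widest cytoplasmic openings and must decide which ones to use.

Every residue in a prediction can shape its neighbors, however low its confidence. A disordered C-terminal tail can occupy the receptor's own effector cavity and imitate a partner, so choosing the widest models may select for this artifact. Deleting those atoms later does not move the helices back. Before docking, end the input just beyond helix 8, regenerate the ensemble, and compare cavity widths with the first run. Choose from the new models, distrusting any opening seen only with the tail. Even persistent opening may reflect training bias, so hits still need functional testing.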